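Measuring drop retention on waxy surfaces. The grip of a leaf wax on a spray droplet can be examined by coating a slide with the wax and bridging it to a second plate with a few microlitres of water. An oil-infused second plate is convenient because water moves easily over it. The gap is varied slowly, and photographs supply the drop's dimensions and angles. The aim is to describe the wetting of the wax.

Begin by comparing the wax before and after oil reaches it, cycling the volume of a sessile drop in each condition. If the angle range widens, the bridge experiment is probably measuring wax with an oil ridge attached, and its angles should not be attributed to clean wax.

The reason is that oil can coat the drop and pass to the opposite plate. A texture retains oil as a slippery film, but a plain hydrophobic surface may gather it into a rim that anchors the drop's edge. Chemical similarity between oil and solid does not guarantee spreading, so estimate the oil's own angle.

Then follow radius and angle at both ends. Under ridge pinning, sliding occurs almost entirely on the infused plate. The other angle falls continuously during stretching and rises during compression, covering perhaps twice the dry range without levelling off. Use dyed oil to reveal transfer.

This picture rests on indirect observations of one glass coating at slow speeds. For wax, it remains a possibility to test with these controls.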